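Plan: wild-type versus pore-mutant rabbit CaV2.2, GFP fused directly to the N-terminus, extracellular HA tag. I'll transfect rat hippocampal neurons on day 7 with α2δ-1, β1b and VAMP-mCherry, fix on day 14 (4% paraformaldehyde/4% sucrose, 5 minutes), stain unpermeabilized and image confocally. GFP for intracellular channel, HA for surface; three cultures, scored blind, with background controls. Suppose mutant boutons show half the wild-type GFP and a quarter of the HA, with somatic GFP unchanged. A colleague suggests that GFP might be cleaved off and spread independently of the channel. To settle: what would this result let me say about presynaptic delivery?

The GFP is fused directly to the channel, with no 2A peptide or separate reading frame, so free GFP would have to come from proteolysis. It also sits on the cytoplasmic side and fluoresces wherever the channel is, so I should treat it as total channel, surface plus intracellular.

Could cleavage produce this result? Free GFP would diffuse through the cell, and a similar amount in both groups would shrink the difference between them. To create a false halving at boutons, it would have to make up much of the wild-type signal and be selectively reduced in the mutant. I have no reason to expect a pore substitution to alter cleavage at the cytoplasmic N-terminus, and somatic GFP is unchanged. Even to disguise a true fall to a quarter as a fall to half, free GFP would have to supply about a third of the wild-type bouton signal, which is a lot for a direct fusion. Above all, HA reports surface channel independently of GFP and falls in the same direction. Cleavage is not a credible explanation, and I don't need an extra experiment for it.

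If the pattern holds across the three cultures, I can say that mutant boutons contain about half as much channel and display about a quarter as much on their surface. The HA/GFP ratio is therefore roughly halved, suggesting that a smaller share of the channel present is in the plasma membrane. Unchanged somatic GFP argues against a general failure of expression.

A day 14 image measures the balance of arrival and removal, so it doesn't separate reduced transport or insertion from poorer retention. I'll report that the pore mutation impairs presynaptic accumulation and surface expression of CaV2.2, consistent with defective trafficking to boutons.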